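Gels are meant to confirm that an antibody Fab fragment contains one heavy and one light chain. Yet two heavy chains can pair into an inactive molecule of nearly the same size. When one component replaces another, size may conceal the exchange.

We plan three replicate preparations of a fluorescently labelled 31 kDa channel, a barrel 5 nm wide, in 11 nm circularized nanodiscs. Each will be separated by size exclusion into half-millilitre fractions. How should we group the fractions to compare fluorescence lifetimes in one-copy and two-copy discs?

Grouping by elution would let size stand for composition, although gains and losses can offset each other.

| Role | Fab | Nanodisc |
|---|---|---|
| Gained | Second heavy chain | Second barrel |
| Lost | Light chain | Probably about 45 kDa of lipid |
| Mistaken for | Correct Fab | One-copy disc |

Labelling early fractions "two copies" would invert the comparison in all three replicates.

Unlike the Fab case, the order here actually reverses. Probably because protein replaces lipid within a fixed belt, pairs elute later, near one-copy discs made with a 9 nm scaffold. Keep each replicate's peaks apart and establish occupancy from cryo-EM class averages. Check every pool by calibrated densitometry, doubling the channel-to-scaffold molar ratio, and group the lifetimes by measured copy number.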